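What are your cells doing while you wait for a tissue to come apart?

Cartilage cells are busy making proteins. During the overnight digestion that releases them, they build up stress proteins, which a mass spectrometer then reports as though they had been there in the joint. Lightly fixing the tissue beforehand stops the cells from responding.

Cells bound for RNA sequencing are busy too, even when dissociated on ice. Cold slows transcription, yet heat shock genes still come on, so a supposedly quiet baseline overstates native stress. In both cases, isolation is a stimulus.

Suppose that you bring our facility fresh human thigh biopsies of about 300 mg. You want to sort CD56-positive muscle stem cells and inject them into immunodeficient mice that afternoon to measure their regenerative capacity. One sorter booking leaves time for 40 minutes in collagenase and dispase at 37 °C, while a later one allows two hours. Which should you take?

The bookings differ in how long living cells have to react to their extraction. The biopsy corresponds to the cartilage, and engraftment to the protein profile, so we would suspect the longer preparation of making a capable donor look poor. You can't borrow fixation, because a graft must live, and the sequencing case warns against trusting cold alone.

In mouse muscle stem cells, digestion activates p38 and JNK within 40 minutes, lowering survival and engraftment without any culture. Human evidence is thinner and doesn't separate the benefits of speed and kinase inhibition, so we suggest the earlier booking with both kinases blocked.

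Include 10 µM SB202190 and 2.5 µM SP600125 from mincing through sorting, and a tenth of each for harvest and washes. Transfer released cells to ice at 20 minutes, then redigest the remainder for 20. On your first visit, split a biopsy and give half only the DMSO solvent. If the protection carries over, the inhibited half should give more live stem cells per gram.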